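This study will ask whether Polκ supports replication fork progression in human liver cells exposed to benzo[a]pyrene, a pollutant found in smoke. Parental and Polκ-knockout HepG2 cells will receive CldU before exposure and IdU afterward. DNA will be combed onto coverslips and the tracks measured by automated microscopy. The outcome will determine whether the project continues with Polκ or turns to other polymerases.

**Rationale.** A single IdU pulse directly after exposure will not be enough to call the knockout normal. With illudin S, PCNA-K164R cells of one SV40-transformed human fibroblast line show only marginal shortening at that point. They show significant shortening 3 h after washout, whereas wild-type cells do not. Whether benzo[a]pyrene produces a similar lag in liver cells is an open question, so we will sample both times.

**Procedure.**

1. Prepare parental and knockout cultures, plus PCNA-K164R cells in the same background as a tolerance-deficient reference. Assign each to compound or vehicle, and to a wait of 0 or 3 h.
2. Label with 25 µM CldU for 30 min and wash.
3. Expose to benzo[a]pyrene, using a concentration and duration chosen beforehand to produce DNA adducts in these cells. Keep both identical across the arms.
4. Wash thoroughly. Add 250 µM IdU for 30 min, either at once or after 3 h in compound-free medium. The 3 h interval is borrowed from illudin S as a starting point.
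5. Comb and stain the DNA. Configure the software to measure each color separately, because a filter requiring contiguous tracks would reject valid signal after an unlabeled interval.
6. For each culture, divide median IdU length by median CldU length. Divide this ratio by the matching vehicle ratio.
7. Compare these normalized values between genotypes at each time, using independent experiments as replicates. Do not pool the times, as that would dilute a late effect.

**Decision rules.** Greater exposure-dependent shortening in the knockout than in parental cells, even if confined to the delayed pulse, will keep the project on Polκ. If neither the knockout nor the reference separates from parental cells, we will revisit dose and timing. We will turn to other polymerases only if the knockout looks normal at both times while the reference shows shortening.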